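When does a missing part make a difference? Cells depleted of SEC23A, a protein that helps export other proteins, move modest amounts of cargo to their surface almost normally, probably because a relative covers for it. The slowdown becomes clear in cells making a great deal.

A drug response can be just as conditional. Yoda1 may fail to open a mutant of the force-sensitive channel PIEZO1 at rest, yet greatly prolong its current during stretch, possibly through a site that force exposes. In both cases, observing a quiet system gives a poor account of a working one.

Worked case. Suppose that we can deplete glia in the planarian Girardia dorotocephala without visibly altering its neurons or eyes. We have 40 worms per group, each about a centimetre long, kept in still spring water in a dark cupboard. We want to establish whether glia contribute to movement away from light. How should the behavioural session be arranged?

The question covers the animal's whole working range, but the subjects start from idleness. Any contribution that grows with demand will be at its smallest there. A worm from the cupboard is like the lightly loaded cell or the slack membrane, and testing it alone could wrongly exclude a role for glia. Unlike cargo, which varies naturally among cells, the load here must be imposed.

Planarians lacking glia can perform nearly normally at rest, yet reach darkness late or not at all after extended stimulation, perhaps because transmitters go uncleared. For a new species, treat this as a possibility to test. Begin with 20 minutes at 50 to 100 rpm, under an LED 25 to 30 cm away, and soften the treatment if spare controls falter or the water warms. Record five minutes of phototaxis before and after it, staggering batches so that every transfer is equally prompt. Score darker positions higher, and subtract the controls' change from the depleted group's change. A reliably negative value would indicate a deficit uncovered by stimulation.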